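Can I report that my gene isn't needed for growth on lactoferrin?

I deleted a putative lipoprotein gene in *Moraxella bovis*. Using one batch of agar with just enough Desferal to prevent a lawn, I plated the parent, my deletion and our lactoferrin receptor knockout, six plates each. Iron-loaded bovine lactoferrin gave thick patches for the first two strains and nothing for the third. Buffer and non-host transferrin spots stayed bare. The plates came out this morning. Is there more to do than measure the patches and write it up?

Best answer: Go ahead and measure them. Your reading is sound.

Normal growth of a knockout becomes misleading when cells can get iron at the protein spot without using the receptor. That can happen on plates with barely enough chelator to stop a lawn, particularly with transferrin, probably because some iron comes loose and enters through other transporters. Even a strain with no receptor then forms a patch, and the experiment has to be repeated with more chelator.

Your receptor knockout formed no patch on the same agar with the same protein, while the parent grew well. Growth on these plates therefore depends on the receptor, and you have no reason to change the Desferal concentration.

Finish in the usual way:

1. Photograph the plates, including the empty control spots, before you disturb them.
2. Resuspend each lactoferrin patch in 1 ml of buffered saline. Collect the corresponding area from the receptor knockout plates too, so that you have a baseline.
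3. Read the OD600 of each suspension, keeping the six replicates separate.
4. Report the mean and spread for all three strains. The readings may reveal a modest reduction that you could not see by eye.
5. State the strain, medium, protein dose and chelator concentration, since the conclusion belongs to those conditions.

You can then write that the gene is not required for receptor-dependent growth on bovine lactoferrin under the conditions tested. That wording leaves room for a supporting role under harsher iron restriction, which is a separate question. The worry that heavy chelation makes a helpful gene look indispensable does not arise either, because your deletion grew.

Put the receptor knockout in the same figure as the other two strains, so that readers can see what losing the pathway looks like on your agar.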